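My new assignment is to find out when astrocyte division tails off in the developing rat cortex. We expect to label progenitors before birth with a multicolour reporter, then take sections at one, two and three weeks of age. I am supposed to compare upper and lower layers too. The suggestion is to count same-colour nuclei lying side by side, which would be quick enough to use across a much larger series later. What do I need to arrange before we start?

I need evidence that these pairs follow proliferation in rats. In normal mouse cortex labelled at embryonic day 15, they don't: about a fifth of labelled protoplasmic astrocytes are in sister doublets from postnatal day 4 to 21 while division declines. There, pair counts inflate late proliferation and conceal its upper-layer bias. That isn't established for rats, but it is reason enough to check before committing the larger series.

First, I'll fix my definitions. I can start with sisters sharing a colour found in under 2% of labelled astrocytes and lying within 600 µm. Doublets will be sisters closer than the mean nuclear size. That is about 6 µm in the mouse, so I'll measure it in our rats and state the threshold.

Second, I'll give EdU repeatedly throughout the 48 hours before fixation. One pulse would miss divisions and could make new pairs look old. I'll also collect intestine from every animal to confirm that dividing tissue took up the label.

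Third, I'll score EdU in doublets and in single astrocytes at each of the three ages, in both upper and lower layers. Agreement at one week would not justify using pairs at three weeks.

Fourth, I'll ask whether most doublets are positive, whether that fraction is well above the one for single cells, and whether doublet frequency rises and falls with overall EdU labelling. I need all three.

This will tell me whether the count tracks proliferation, but not why any pairs persist. Even two positive nuclei show only recent DNA replication, and might share a cell.

If the conditions are met, I'll use doublets as a rough proxy for just the ages and depths I checked. Otherwise, I'll run the larger series with EdU or Ki67 and report doublets separately as spatial arrangement.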